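When an incidental trait adds to a score, groups rich in that trait appear to have more of whatever the score is supposed to measure.

Consider software for predicting which proteins bind each other. Pairings of a protein with itself are unusually likely to be real, so a model that habitually proposes them achieves high accuracy without finding new partners. Its merit becomes clear only when those pairings are counted apart.

In older people's brain scans, freer movement of water is read as white matter damage. However, large fluid-filled ventricles possibly inflate the reading by contaminating nearby parts of the image. Analysts check by adjusting for ventricle size, although this may also remove real degeneration.

Worked case.

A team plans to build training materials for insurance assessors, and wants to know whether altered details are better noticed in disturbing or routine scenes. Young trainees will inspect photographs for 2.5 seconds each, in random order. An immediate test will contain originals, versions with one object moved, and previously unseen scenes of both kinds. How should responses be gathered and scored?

The tempting score is the number of altered versions rejected. Forgotten photographs contribute cheap successes to it, as self-pairs do for the software, and their frequency may vary between categories, as ventricle size does between people. If routine scenes are retrieved less often, the team will overestimate performance on them and direct training to the wrong material.

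Adjusting afterwards is a poor substitute for recording the distinction. An old/new test gives the same "new" to a trainee who sees that the chair has moved and to one who cannot recall the room. Provide three answers under fixed instructions: old for identical, similar for resembling a studied scene, and new for wholly unfamiliar. For each trainee and category, calculate P(similar | altered) − P(similar | unseen), and compare categories with a repeated-measures analysis. Keep "new" answers out of the success count, since an index built on them can rank emotional and neutral scenes the other way round.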